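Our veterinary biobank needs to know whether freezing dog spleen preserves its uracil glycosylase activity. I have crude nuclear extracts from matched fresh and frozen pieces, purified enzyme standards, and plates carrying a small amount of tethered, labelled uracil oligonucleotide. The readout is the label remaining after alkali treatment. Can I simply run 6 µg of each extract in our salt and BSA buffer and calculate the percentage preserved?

Loading equal, generous amounts of protein is customary, but here it can make both extracts look inactive. Their DNA-binding proteins probably shield the tethered substrate, increasingly so beyond roughly 0.5 µg per well. That limit is uncertain for spleen, so check it as you go.

1. Above all, supply competitor DNA in every sample and standard, initially 1 µg/ml herring sperm DNA.
2. Vary the competitor with 6 µg of extract. Settle on the least that gives maximal cleavage with unchanged standards.
3. Before alkali, add excess purified enzyme to some extract-treated wells. Poorer cleavage than with enzyme alone suggests that shielding persists.
4. Fit the standards' remaining signal to y = A·exp(−Bx) + C, then calculate activity as x = −ln[(y − C)/A]/B, avoiding the plateau.
5. Dilute both extracts to find loads where activity scales with protein.
6. Confirm that lesion-free substrate is spared and, where UNG predominates, that uracil glycosylase inhibitor blocks most cleavage.

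Within the proportional range, divide frozen by fresh activity per microgram and multiply by 100.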